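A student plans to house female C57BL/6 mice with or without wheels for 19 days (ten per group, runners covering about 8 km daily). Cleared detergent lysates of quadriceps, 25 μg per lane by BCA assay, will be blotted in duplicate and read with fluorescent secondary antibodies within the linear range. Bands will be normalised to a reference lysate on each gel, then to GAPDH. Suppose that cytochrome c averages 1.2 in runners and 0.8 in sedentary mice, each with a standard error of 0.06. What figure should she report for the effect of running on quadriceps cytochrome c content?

I picture a quadriceps fibre in one of these runners. Each night brings hours of intermittent contraction, with calcium pulses and ATP demand stimulating mitochondrial biogenesis. Those signals fade during daytime rest, but cytochrome c turns over across days, so it accumulates over 19 nights and won't vanish during the wait before dissection. Once detergent opens the membranes, this small, soluble protein should stay in the cleared lysate.

I do wonder whether the same fibre reduces its GAPDH as it becomes more oxidative. To create the entire difference, GAPDH would have to fall by a third across the quadriceps. That seems unlikely after under three weeks of voluntary running in a muscle that remains largely fast and glycolytic. Even a 10% fall would leave a 35% increase, and I have no particular reason to apply such a correction. Since equal protein was loaded, a large shift would also show in her existing GAPDH signals.

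I would report 1.2 divided by 0.8, a 1.5-fold level or about 50% more cytochrome c in runners, normalised to GAPDH. The propagated standard error is about 0.14 on that ratio, giving a rough 95% interval of 1.2 to 1.8-fold.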